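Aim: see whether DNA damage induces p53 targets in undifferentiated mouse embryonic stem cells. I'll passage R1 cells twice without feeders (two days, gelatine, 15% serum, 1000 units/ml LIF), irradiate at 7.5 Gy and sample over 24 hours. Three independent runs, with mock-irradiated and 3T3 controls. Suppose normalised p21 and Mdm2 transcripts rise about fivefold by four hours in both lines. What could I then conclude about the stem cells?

My first question is whose RNA I would be measuring. Leftover feeders or differentiated cells could contribute p21, which is low in undifferentiated stem cells. But two feeder-free passages dilute the non-dividing fibroblasts, probably to a few percent or less, and two days in serum with ample LIF should keep most R1 cells undifferentiated. Such a small minority would need an enormous response to raise both bulk p21 and Mdm2 fivefold, so I find that explanation unlikely.

I also wonder whether 7.5 Gy changes the population through death or differentiation. That could matter by 24 hours, but four hours is too early for selection or differentiation to plausibly explain this rise, and the mock controls cover handling.

I would conclude that undifferentiated R1 cells respond to DNA damage by inducing these two p53 target transcripts within four hours, with a fold change similar to that in 3T3 cells. That is good evidence of a working p53 transcriptional response, although formal proof of dependence would need p53 removal. I would keep the claim at the transcript level, since equal fold changes don't establish equal p21 protein or a G1 arrest, which mouse embryonic stem cells characteristically enforce poorly.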